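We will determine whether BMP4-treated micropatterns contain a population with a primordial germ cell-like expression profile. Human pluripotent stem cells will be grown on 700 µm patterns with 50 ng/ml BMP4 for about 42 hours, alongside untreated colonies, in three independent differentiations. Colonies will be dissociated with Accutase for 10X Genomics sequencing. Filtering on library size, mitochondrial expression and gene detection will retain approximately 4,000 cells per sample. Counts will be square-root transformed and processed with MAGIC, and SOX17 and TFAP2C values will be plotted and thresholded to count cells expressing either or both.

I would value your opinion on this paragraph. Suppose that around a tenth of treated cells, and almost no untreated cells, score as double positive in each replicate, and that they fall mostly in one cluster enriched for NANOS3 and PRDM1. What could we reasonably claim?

The step that deserves thought is MAGIC, because it shares expression between neighbouring cells and can make two genes appear together in cells where only one, or neither, was detected. Here the concern would be that SOX17-positive endoderm and TFAP2C-positive amnion-like or trophoblast-like cells had been blurred into an artificial double-positive group.

That would fit this result poorly. Such blurring should mainly affect cells at the boundary between those populations, whereas yours concentrate in one cluster, amounting to roughly 400 cells per treated sample, in three independent differentiations. PRDM1 is also expressed in endoderm, but NANOS3 is a much more specific germline marker, and averaging endoderm with amnion would not generate an enrichment for it. The near absence of double positives in identically processed untreated colonies further shows that the procedure does not produce them indiscriminately. Smoothing and threshold choice can move the percentage, particularly the split between single and double positives, but they are very unlikely to account for the population.

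You can reasonably claim that BMP4-treated micropatterns reproducibly contain a population with a primordial germ cell-like expression profile at about 42 hours, defined by SOX17 and TFAP2C with enrichment for NANOS3 and PRDM1. Report it as approximately a tenth of the recovered cells that passed filtering, giving the thresholds and each replicate's value. Calling these cells PGC-like on transcriptional grounds is well supported.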